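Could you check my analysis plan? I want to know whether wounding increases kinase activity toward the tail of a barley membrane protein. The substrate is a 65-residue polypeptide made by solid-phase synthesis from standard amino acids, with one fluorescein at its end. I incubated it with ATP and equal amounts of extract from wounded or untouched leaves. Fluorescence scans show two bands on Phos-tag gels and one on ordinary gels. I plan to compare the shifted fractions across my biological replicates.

Your plan is sound. A final shifted fraction can mislead when the substrate was made in cells such as E. coli, which may phosphorylate it before the assay begins. Yours was assembled chemically from standard amino acids, so it started without phosphate. It needs no phosphatase pretreatment or repurification, and there is no inherited shift to subtract.

Measure both bands in unsaturated scans, subtract local image background, and calculate f = slow/(slow + fast) for each lane. Each molecule carries one dye, so this estimates the fraction phosphorylated during the incubation.

Compare wounded and untouched samples on the same gel, with matching reaction times, and use the ordinary gel to check loading and degradation. Keep the usual no-extract control, and confirm that phosphatase reverses the shift in a finished reaction. If nearly all the substrate has shifted, shorten the incubation so that differences can show.

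Report the difference in mean f with its uncertainty across independent extracts. A higher value after wounding indicates greater net phosphorylating activity, although it does not identify which kinase or phosphatase changed.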